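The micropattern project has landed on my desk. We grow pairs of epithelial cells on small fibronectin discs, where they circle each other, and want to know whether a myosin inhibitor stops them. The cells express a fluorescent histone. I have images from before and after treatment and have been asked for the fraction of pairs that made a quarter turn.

Nuclei can shift while their cells stay put. In worm gut rings this makes severe rotation failure look mild, and here it could hide the inhibitor's effect. I don't know how often our cells do it, so I will add a membrane label and compare both channels.

I will mark the starting interface as my midline and count a turn only when both its ends travel the same way around the disc. One sliding end won't count. I also need frames close enough to follow each cell's identity, or opposite turns will look alike.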